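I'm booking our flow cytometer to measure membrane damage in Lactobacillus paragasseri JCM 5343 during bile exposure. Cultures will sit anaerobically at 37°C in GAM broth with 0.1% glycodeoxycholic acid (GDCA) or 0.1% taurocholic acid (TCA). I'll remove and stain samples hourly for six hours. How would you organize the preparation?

First make sure you can draw those samples. GAM may gradually solidify with 0.1% GDCA, and a cytometer needs a liquid suspension. The evidence is only anecdotal, so incubate GAM with 0, 0.05% and 0.1% GDCA, with and without cells, under your conditions. Include matching 0.1% TCA tubes and tilt everything hourly for six hours.

TCA is usable at 0.1%. Keep GDCA there too if it stays fluid. If only that dose thickens, use 0.05% and report the unequal concentrations. If both GDCA doses thicken, test a lower one before booking.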